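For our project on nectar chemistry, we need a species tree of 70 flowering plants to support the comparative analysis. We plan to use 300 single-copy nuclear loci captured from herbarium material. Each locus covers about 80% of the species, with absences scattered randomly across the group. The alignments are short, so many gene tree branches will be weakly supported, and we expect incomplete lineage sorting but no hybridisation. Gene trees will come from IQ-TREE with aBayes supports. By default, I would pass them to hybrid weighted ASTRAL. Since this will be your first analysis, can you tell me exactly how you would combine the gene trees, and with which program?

We expect incomplete lineage sorting without hybridisation, so we want a summary method built around the multispecies coalescent. Concatenation can be confidently wrong under those conditions, whereas quartet methods exploit the fact that the most probable unrooted gene tree for any four species matches their species tree.

Our main worry is that short alignments will give us many wrongly resolved branches. Unweighted ASTRAL would count their quartets at full strength, and collapsing weak branches would require an arbitrary threshold. Hybrid weighting reduces the influence of quartets with poor support or long terminal branches, so it addresses this directly. The length weighting should also soften the effect of damaged herbarium sequences that produce spuriously long tips.

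Could the missing species undermine us? At 80% occupancy with random absences, a given quartet appears in about 0.8 to the fourth power of the loci, or 41%. That leaves us roughly 120 gene trees per quartet, with no clade systematically deprived, so we have no reason to impute taxa, discard loci or switch methods. Very rapid divergences may remain unresolved, but another program is unlikely to recover signal that the loci lack. Computation is no obstacle with 70 species.

That leaves the support scale. Since aBayes compares three resolutions around a branch, an uninformative value is about one third and the maximum is one, and we need the program to read the values that way.

We would therefore go ahead with your default. We put all 300 maximum likelihood trees, uncollapsed and with their branch lengths, into one Newick file, with aBayes as the sole internal node label. We run wASTRAL from the ASTER package in hybrid mode with its aBayes setting, which spans 0.333 to 1, then root the result on the outgroup and report the local posterior probabilities. There is little risk that this choice of method will be what limits the tree.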